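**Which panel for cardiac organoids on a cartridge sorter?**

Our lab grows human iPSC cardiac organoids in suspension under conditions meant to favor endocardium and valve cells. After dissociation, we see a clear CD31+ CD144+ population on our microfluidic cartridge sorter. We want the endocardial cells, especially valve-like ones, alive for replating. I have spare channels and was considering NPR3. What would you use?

Sort live CD144+ LEPR+ CLDN5− cells, and leave NPR3 out of the gate. NPR3 picks up chamber endocardium but would lose your valve cells, whereas LEPR covers both. CLDN5 identifies the vascular endothelium that passes a CD31/CD144 gate on any instrument. Make sure your CLDN5 antibody stains unfixed vascular cells, because many bind inside the cell and give false negatives. Evidence for the sort comes from a single line and protocol, so try a small organoid batch first and confirm higher LEPR and much lower CLDN5 by qPCR.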